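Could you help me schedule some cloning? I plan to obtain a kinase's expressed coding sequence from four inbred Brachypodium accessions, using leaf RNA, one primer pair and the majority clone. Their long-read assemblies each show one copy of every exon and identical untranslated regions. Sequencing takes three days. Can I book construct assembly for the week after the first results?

Your timetable rests on the commonest product representing the starting material, which fails when sequences in a mixture copy with different efficiencies. In cDNA cloning, duplicated first exons with different 5′ untranslated regions can let a primer promote a minor transcript, forcing a detour through genomic sequencing.

That needs an extra copy with a different leader, and your assemblies exclude it in every accession. With one homozygous copy and conserved primer sites, the routine approach is appropriate.

Go ahead with your single pair. Sequence several clones per accession, take the consensus to remove occasional polymerase errors, and book construct assembly for the following week.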